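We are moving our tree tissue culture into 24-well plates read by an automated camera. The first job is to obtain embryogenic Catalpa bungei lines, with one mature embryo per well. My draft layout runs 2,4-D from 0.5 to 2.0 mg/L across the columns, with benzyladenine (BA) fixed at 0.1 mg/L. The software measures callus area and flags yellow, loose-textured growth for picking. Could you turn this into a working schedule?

Replace the 2,4-D gradient with a medium dominated by cytokinin. With so little BA, these embryos are likely to give brown callus that dies when transferred, and your camera would count its area as success. With ample BA and a little naphthaleneacetic acid (NAA), expect green callus on somewhat over half the explants.

1. Fill the wells with full-strength MS containing 1.5 mg/L BA, 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. For an unfamiliar seed lot, include 1.0 and 2.0 mg/L BA too, with three replicates of about 27 explants per medium and randomized positions.

2. Plate the embryos whole and keep them dark at 25°C. When the cotyledons, hypocotyl and plumule emerge, give each its own well of the same medium. Subculture every three weeks.

3. Image at 20 days. Have the software report green, yellow and brown callus separately and flag green, compact growth for picking. Check its calls by eye. If two media give similar green rates, take the one with less browning.

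4. Put the picked tissue on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Roughly half should become yellow-green and compact. Do not cut the NAA, as conversion can drop sharply.

5. Move that tissue to ordinary or 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Callus left on DKW is unlikely to become embryogenic. After 20 days, inspect it under a microscope, expecting about one piece in six or seven to convert.

Allow enough plates for only three or four embryogenic calli per hundred explants. The evidence covers a single genotype and does not rule out 2,4-D under other conditions, so keep a few wells of your original medium as a check, follow any healthy yellow callus, and confirm that your selections make embryos.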